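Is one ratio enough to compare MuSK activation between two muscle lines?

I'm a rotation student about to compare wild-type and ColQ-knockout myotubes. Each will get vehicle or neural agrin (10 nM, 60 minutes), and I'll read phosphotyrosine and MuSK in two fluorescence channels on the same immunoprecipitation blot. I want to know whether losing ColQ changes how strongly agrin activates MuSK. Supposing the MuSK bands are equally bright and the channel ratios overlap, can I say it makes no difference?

Agrin can only reach MuSK that is on the outside of the cell, whereas your MuSK channel counts the internal pool too. Equally bright bands therefore don't tell you that the two lines had equal amounts available to stimulate.

In your system they don't. Cultured myotubes that lack ColQ keep a normal total, but their surface MuSK is down by roughly 40%. After agrin, phospho/total looks like wild type, while phosphorylation worked out per surface receptor is considerably higher. Overlapping ratios are just what you should expect, and "no difference" would be the wrong reading.

The main thing to add is a parallel set of unstimulated dishes for each line. Don't use agrin-treated ones, since activated receptor can be internalized and you want to know what was exposed at the start.

Label those cells while they are intact, using a membrane-impermeable biotinylation reagent. Lyse them and set aside an input sample for total MuSK. Pull down the rest with streptavidin, then probe for MuSK and the agrin-binding coreceptor LRP4. Normalize both to a surface loading control, for which transferrin receptor will do.

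Next, convert each measurement to a fraction of its wild-type value. Once the inputs confirm equal total MuSK, calculate:

Phosphorylation per surface MuSK = relative phospho/total ÷ relative surface MuSK

Call the result an index when you present it, because it is assembled from separate dishes and doesn't directly measure phosphate on surface receptors.

As for why the plain ratio stays level, the likely reason is that fewer receptors are each activated more strongly, so the two changes almost cancel. Another difference between the lines could be setting phosphorylation instead, such as LRP4, which is about twice as abundant on the deficient surface.

Seed the extra dishes with your first run, and bring three plots to group meeting: the overall ratio, surface MuSK and the index.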